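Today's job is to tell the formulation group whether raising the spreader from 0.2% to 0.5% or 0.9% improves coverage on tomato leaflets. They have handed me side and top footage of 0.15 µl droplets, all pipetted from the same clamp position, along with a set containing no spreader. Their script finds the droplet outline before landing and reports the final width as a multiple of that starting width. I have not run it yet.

They care about how much leaf a fixed dose covers, but the script's answer also depends on how big the droplet looks. Could the spreader change that? It could, if pipetting traps bubbles, and I would expect most at 0.9%. A droplet that is a quarter air loses nearly a tenth of its score, enough to turn a modest improvement into an apparent loss.

So I will outline the settled patches in the top footage, all at the same delay, and rank on area A. I will report the two concentration steps separately. If the group wants a multiple, I will give √(4A/π)/Dₗ, where Dₗ = (6V/π)^(1/3) = 0.660 mm.

I should not assume that bubbles are present, as the evidence for them is slim. I will look through the side footage and compare starting widths with 0.660 mm, using the no-spreader set to judge normal scatter. Unexplained large droplets will mean weighing a batch. Then I will see whether the order survives leaving out bubbly droplets, since those can burst and spread further.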